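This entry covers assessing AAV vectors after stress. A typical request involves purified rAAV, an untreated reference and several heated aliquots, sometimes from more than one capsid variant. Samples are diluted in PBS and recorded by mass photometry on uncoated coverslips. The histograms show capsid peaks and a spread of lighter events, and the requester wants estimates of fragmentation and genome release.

The uncoated glass matters, because heating changes how well capsids adhere to it. Untreated rAAV8 unbinds often, and these contacts appear to create false counts below 2 MDa. Above roughly 60°C, VP1/VP2-containing capsids stick and look cleaner, while VP3-only capsids retain the background. Blanks lack capsids and untreated references adhere differently, so neither can be subtracted to correct it.

1. Plot positive and negative masses for every sample and each variant's reference, because the negative side records departures.
2. Determine U = unbinding/(binding + unbinding) using mirrored capsid windows. Values near 0.5 mean reversible contact, and values near zero mean sticking.
3. Compare the 0 to 2 MDa and −2 to 0 MDa totals across samples. If both track U, suspect an artifact. Their difference is not a reliable fragment count.
4. Digest genome-sized peaks with nuclease, because heat can release real DNA. Confirm fragments by sedimentation velocity at 230 and 260 nm. Record broad counts as background if nothing runs slower than capsids, or as unassigned if unchecked.
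5. Obtain empty/(empty + full) from the capsid peaks. Accept empties only above the mean plus three standard deviations of an independently verified full-only control, since noise reaches their window.
6. Before attributing a rise to ejection, use verified empty-free material or follow each population against a standard, such as pBR322 on APTES-coated glass. Faster loss of full capsids raises the ratio without creating any empties.
7. Compare capsid peaks before and after nuclease, because an ejected genome can remain attached and preserve the full mass.
8. Measure absorbance before and after a low-speed spin. Large aggregates can hold a substantial share of heated material yet escape counting.

This guidance rests on rAAV8 in PBS, and the mechanism is inferred. Labs differ on how heating affects low-mass counts, so repeat these checks for each serotype, buffer and coating.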